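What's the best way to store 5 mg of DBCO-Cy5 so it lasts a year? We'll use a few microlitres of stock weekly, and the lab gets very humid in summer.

Keep most of it as dry aliquots, with a small DMSO stock for weekly use.

1. Let the vial reach room temperature before opening, to prevent condensation.
2. Dissolve it in dry methanol, split into ten 0.5 mg portions, and dry in a SpeedVac without heat.
3. Store them dark at −20 °C or below, in screw-cap tubes inside a sealed jar with indicating desiccant.
4. Every two or three months, dissolve one in 100 µL of anhydrous DMSO (roughly 5 mM, depending on the version) and freeze single-use aliquots.

Without a SpeedVac, aliquot everything in anhydrous DMSO and store at −80 °C, which should generally last the year. Use freshly opened DMSO because it absorbs water quickly, and keep sodium azide out of your labelling buffers, since it consumes DBCO.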